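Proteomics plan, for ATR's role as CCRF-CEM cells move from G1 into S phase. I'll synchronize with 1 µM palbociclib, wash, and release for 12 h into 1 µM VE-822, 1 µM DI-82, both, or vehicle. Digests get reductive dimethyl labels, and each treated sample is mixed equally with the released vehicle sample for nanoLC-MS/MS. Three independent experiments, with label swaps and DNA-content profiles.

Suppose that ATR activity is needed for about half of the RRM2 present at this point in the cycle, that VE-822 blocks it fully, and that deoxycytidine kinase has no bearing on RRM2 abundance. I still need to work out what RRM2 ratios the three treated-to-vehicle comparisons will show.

If I imagine getting the wrong ratios despite clean label swaps and DNA profiles, I first look for something every sample shares, which is the palbociclib arrest. It could change how RRM2 responds after release, and vehicle would not reveal that. But CCRF-CEM cells lack p16 and retain functional Rb, so a reversible G1 arrest is a reasonable way to synchronize them. Any general effect on RRM2 divides out against released vehicle. To mislead me, the arrest would have to substantially change the dependence on ATR itself, and I have no particular reason to expect that twelve hours after washout. I have also taken that dependence to be one half at this stage.

Could RRM2 made before drug addition mask the effect? That would matter if I started with a large, stable pool. However, RRM2 is low in G1 and accumulates as cells enter S phase, and VE-822 is present from release. Most of the protein I measure will therefore have been made under treatment. A large difference in S-phase entry could still alter its abundance, but my DNA profiles would show that.

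I also wonder whether the measurement could flatten the ratio. Dimethyl labels are quantified from separate precursor peaks, so they largely escape the co-isolation compression that affects isobaric tags. A twofold change is well within range, provided I integrate several RRM2-specific peptides and exclude those shared with RRM2B. RRM2 is also far too small a share of total protein for its loss to disturb equal mixing.

I therefore expect treated-to-vehicle RRM2 ratios of about 0.5 for VE-822, 1.0 for DI-82 and 0.5 for the combination, or roughly −1, 0 and −1 on a log2 scale. DI-82 inhibits deoxycytidine kinase, which by my assumption has no bearing on RRM2, so the combination should match VE-822 alone.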